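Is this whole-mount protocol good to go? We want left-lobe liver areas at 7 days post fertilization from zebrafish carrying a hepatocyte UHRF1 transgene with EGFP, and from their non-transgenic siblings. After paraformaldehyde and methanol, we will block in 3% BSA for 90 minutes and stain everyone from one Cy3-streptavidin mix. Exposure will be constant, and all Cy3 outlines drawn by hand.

You have standardised everything you add, but the specimen supplies the stain's target, and your groups differ in the health of the cells supplying it. Impaired cells can stop displaying whatever is used to find them, and are then mistaken for missing cells. Immunologists can undercount tumour T cells with receptor-binding probes, probably because the impaired cells cannot hold the probe stably.

For you, the target is endogenous biotin. UHRF1-overexpressing livers stain at 5 days but no longer at 7, whereas sibling livers continue to. Loss of hepatocyte function is the likely, unproven explanation. You would report tiny or absent livers where EGFP shows tissue, however carefully you drew.

A common staining mix therefore doesn't make these groups comparable. Before running, check that EGFP withstands your fixation and methanol, and use anti-GFP if necessary. Add transgenics at 5 days and outline each lobe separately in the two channels. If any disagreement is small beside the effect you care about, and unrelated to size, use EGFP for transgenics and streptavidin for siblings, and say so in your methods. Otherwise, cross an independent liver reporter into both groups.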